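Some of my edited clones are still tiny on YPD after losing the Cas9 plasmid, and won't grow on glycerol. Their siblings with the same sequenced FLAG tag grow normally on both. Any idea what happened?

They are almost certainly petites, with lost or damaged mitochondrial DNA. These arise spontaneously and are common after transformation, especially in S288C backgrounds. Since siblings with the same tag respire normally, the tag is unlikely to be responsible.

I would drop the tiny clones and freeze two or three healthy siblings, because passaging won't restore the missing DNA. Next time, patch candidates on YP glycerol before sequencing.

If you need one particular clone, cross it to a rho-zero tester. A diploid that still fails on glycerol indicates a mitochondrial DNA defect, whereas growth indicates a recessive nuclear mutation. Backcrossing to a healthy strain should recover the tag either way.

Should petites keep appearing, start from a parent colony grown on glycerol. If the tagged protein is mitochondrial, also compare petite frequency with the parent's, since a mildly impaired protein can raise it.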